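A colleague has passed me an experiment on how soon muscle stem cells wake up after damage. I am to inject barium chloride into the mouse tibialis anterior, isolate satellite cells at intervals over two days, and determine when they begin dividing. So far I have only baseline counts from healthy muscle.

How much I inject will shape the answer. A full 50 µL kills most satellite cells and makes the survivors divide late, although the difference fades within days and repair looks fine. I will use 10 µL of 1.2% solution throughout and still plan on losing about half. Since that is not a proven optimum, I will check it at 18 and 48 hours, dividing cells per injured muscle by cells per uninjured muscle. Those counts belong beside my timing data, because I can only time the cells that live.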